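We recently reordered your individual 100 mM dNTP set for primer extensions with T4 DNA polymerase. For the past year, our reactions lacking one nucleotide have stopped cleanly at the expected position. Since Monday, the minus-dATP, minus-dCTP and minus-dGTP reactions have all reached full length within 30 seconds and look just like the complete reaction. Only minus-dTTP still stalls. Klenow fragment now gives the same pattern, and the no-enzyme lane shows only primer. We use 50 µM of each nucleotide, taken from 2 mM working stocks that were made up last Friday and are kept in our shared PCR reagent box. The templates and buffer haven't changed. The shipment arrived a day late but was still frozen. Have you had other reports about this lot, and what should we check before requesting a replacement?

The likeliest explanation is that your 2 mM dTTP working stock contains all four nucleotides. Every reaction receiving that tube reaches full length, while the only one without it still stalls. A 2 mM dNTP mix is a common PCR reagent, so a swapped, mislabelled or topped-up tube in the shared box would fit. Getting the same result with two polymerases argues against an enzyme problem, and a late but frozen delivery would not cause this.

I can't confirm here whether there have been other reports on the lot, but one gel should show whether you need a replacement.

1. Make fresh 2 mM stocks from all four original vials, using 2 µL of stock and 98 µL of newly opened water. Use filter tips, and set Friday's tubes aside.
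2. Run all four omission reactions with the fresh stocks at your usual 50 µM, alongside complete and no-enzyme controls.
3. In parallel, repeat the minus-dATP, minus-dCTP and minus-dGTP reactions with Friday's dTTP and everything else fresh.
4. Include one reaction with Friday's dTTP as the only nucleotide, and another with only fresh dTTP. Full-length product means that tube is supplying the other three.

If the fresh stocks restore stalling and Friday's dTTP abolishes it, your set is fine. Discard Friday's dilutions, repeat the experiments that used them, and tell anyone else who uses the box.

If freshly diluted dTTP also gives full-length product, the 100 mM vial is suspect, either as supplied or through contamination after opening. Confirm this with dTTP from another lot or a neighbouring lab. If that restores stalling, keep the vial and send technical support the lot number, order number and labelled gel image, asking for a replacement and a check of the lot's complaint history.

For future runs, keep small aliquots in a separate box from the PCR reagents, because omission assays reveal carryover that PCR would never show.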